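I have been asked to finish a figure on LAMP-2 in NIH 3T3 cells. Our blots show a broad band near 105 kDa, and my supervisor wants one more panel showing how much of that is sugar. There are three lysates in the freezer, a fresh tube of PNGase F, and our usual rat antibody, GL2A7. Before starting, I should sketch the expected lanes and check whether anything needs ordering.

The clone matters here. GL2A7 can lose recognition of mouse LAMP-2 after PNGase F, so I should sketch a blank digested lane. To see the core at roughly 40-50 kDa, I need an antibody validated on deglycosylated LAMP-2. I will order one against the unglycosylated cytoplasmic tail, checking which isoform it detects. Experience with GL2A7 varies between labs, so I will probe mock and digested aliquots with both antibodies. If only the tail antibody sees the digested protein, I will know that LAMP-2 survived and GL2A7 stopped binding.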